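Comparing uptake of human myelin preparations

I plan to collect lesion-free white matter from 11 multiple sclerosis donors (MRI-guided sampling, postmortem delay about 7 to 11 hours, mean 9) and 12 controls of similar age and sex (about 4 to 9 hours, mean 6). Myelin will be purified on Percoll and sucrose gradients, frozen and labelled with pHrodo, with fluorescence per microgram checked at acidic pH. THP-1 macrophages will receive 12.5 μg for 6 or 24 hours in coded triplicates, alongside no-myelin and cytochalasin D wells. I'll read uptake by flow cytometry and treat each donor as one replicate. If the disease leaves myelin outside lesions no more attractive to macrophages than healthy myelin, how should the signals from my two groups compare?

The difference I notice first is postmortem delay, which averages three hours longer in the patients. Proteolysis or lipid changes during that time could alter how macrophages recognise myelin. But compact myelin is a stable membrane whose bulk composition largely survives for a day or so after death, and the two ranges overlap. Both groups then undergo homogenisation, gradients and freezing, which probably disturb membrane surfaces more than three extra hours in a cooling brain. To create a 30% difference, uptake would have to change by roughly 9% per hour of delay, which seems implausibly fast. Any effect on dye incorporation is covered by the fluorescence check.

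Next I ask whether the assay could force equality by exhausting the myelin or filling the cells. Assuming roughly 100,000 cells per well, 12.5 μg supplies about 125 pg per cell, or around 400 to 500 pg of total myelin if the dose refers to protein. Against a cell mass of roughly a few nanograms, that is a substantial meal. Exhaustion by 6 hours is unlikely, although uptake could level off by 24 hours. A plateau could hide a real difference, making the earlier reading more informative, but it would not create one between equally attractive preparations.

If the disease leaves this myelin no more attractive, I expect the groups to give about the same signal at both times, with overlapping donor values and a ratio near one after correction for background and brightness. Both should be well above the no-myelin and cytochalasin D wells, and probably higher at 24 hours than at 6. I would plot uptake against delay within each group, but I would not expect that mismatch to separate them.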